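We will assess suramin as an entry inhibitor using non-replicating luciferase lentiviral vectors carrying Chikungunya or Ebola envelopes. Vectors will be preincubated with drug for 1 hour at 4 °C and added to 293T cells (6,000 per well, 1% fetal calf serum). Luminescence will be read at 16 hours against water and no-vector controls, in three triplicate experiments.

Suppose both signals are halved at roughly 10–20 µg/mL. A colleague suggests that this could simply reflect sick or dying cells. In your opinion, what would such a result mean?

Let's imagine we call this entry inhibition and turn out to be wrong. Water gives us full signal and no-vector wells give us background, but neither tells us which step between attachment and light the drug has hit.

Could we have poisoned the cells? With only 1% serum, more suramin is free, and a sparse culture could be sensitive to its interference with growth factors. But 10–20 µg/mL is only about 7–14 µM of a highly charged compound that crosses membranes poorly, and its toxicity generally needs much higher concentrations or longer exposure. We would have to lose about half the cells, or half their capacity to make protein, within 16 hours. Even complete growth arrest would barely manage that. So our colleague's explanation is unlikely.

Now let's look at what the two vectors share. Suramin can inhibit reverse transcriptase and luciferase, and either would lower both signals while our controls looked fine. Reverse transcription happens inside the cell, where little drug should arrive, whereas the envelopes and cell surface meet the full dose. Luciferase is exposed if we lyse without removing the medium, although that should matter more at higher doses. These effects could contribute, but interference with attachment or uptake is very natural for a polyanion, and could affect both envelopes.

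So we would read the result as real inhibition of vector transduction, most likely at entry, and not as dying cells. A matched viability plate should stay near control values. Before firmly naming the step, we would compare drug present during entry with drug added a few hours later, spike it into untreated luciferase-containing lysate, and include an unrelated envelope such as VSV-G. Similar potency against two envelopes does not by itself establish specificity for either.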